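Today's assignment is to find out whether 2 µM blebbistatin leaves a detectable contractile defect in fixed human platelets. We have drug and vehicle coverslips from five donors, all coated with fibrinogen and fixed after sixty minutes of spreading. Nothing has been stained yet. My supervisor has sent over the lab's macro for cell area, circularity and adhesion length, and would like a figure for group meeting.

The usual route is to run the macro and compare shapes, but that would probably miss the defect. Platelets apparently need little myosin activity to look normal, even with about half their traction gone. I need to measure how tightly their structures are packed.

For vinculin, I will use STORM and apply DBSCAN inside adhesions, starting with a 17 nm radius and 15 points, checked on controls and then held fixed. I expect larger clusters with fewer localisations per unit area. On separate coverslips, I will image phalloidin and myosin IIA by STED. For perpendicular bundle profiles, I will divide background-subtracted integrated intensity by full width at half maximum. For myosin, I will take median cluster intensity per cell at one threshold. Both should drop.

Each donor's pair gets identical staining and imaging, with 20 to 50 cells per condition sampled blind, and I will compare paired donor summaries. The macro supplies controls only. These expectations have limited support, so I will pilot first and verify force on microposts.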